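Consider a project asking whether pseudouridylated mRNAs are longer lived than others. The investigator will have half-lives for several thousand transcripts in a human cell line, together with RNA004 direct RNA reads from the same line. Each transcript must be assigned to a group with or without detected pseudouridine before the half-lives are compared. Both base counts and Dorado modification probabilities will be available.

Demanding U-to-C errors can put modified transcripts in the wrong group, because Dorado detects some fully modified sites that produce almost none. Since laboratories report different behaviour, first compare both signals with unmodified RNA at known, heavily modified positions. If both are weak, test a synthetic standard before assigning negatives. Otherwise, treat any excess mismatch as corroboration only. At nonvariant positions with at least 20 reference-matching reads, subtract the unmodified control's 9-mer false-positive rate from Dorado occupancy. Assign a transcript to the modified group whenever one site reaches 20%.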